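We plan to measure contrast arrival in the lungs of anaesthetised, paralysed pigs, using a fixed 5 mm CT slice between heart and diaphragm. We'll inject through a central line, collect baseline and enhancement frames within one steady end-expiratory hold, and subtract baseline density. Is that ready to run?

A fixed plane can mislead if different tissue moves into it between readings. Something similar happens when a deletion shifts a measuring site up a DNA replication origin's signal peak, making the origin look stronger.

During ventilation, pig lung can do this because it gets about 3 HU/mm denser towards the hila. Inspiration carries that tissue into the plane and masks part of the density fall. Labs' results are mixed, so anyone measuring tidal changes should check their own gradient.

But that error requires breathing movement between frames, and yours all come from one hold in a paralysed animal. Whatever the gradient, no breath carries it through your slice. Go ahead and subtract baseline as planned, with no displacement correction.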